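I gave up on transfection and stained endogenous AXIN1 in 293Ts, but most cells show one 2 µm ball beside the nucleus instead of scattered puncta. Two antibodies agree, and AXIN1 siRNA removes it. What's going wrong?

Probably nothing is wrong with your staining. The ball is most likely real AXIN1 trapped in the E1B-55K body. HEK293 cells and their derivatives were transformed with adenovirus DNA, and the viral E1B-55K protein forms a large juxtanuclear aggregate that can collect p53 and Wnt components, including AXIN1 and APC, even at endogenous levels. This may not hold in every 293 stock, so check yours.

Co-stain for E1B-55K (the 2A6 monoclonal is standard), with γ-tubulin in another channel or on a second coverslip. Look for a thin E1B-55K shell around the AXIN1, which may appear as simple overlap at ordinary resolution. AXIN1 can also gather at centrosomes, and the aggregate often lies beside the centrosome, so position or size alone won't distinguish them. To confirm, knock down E1B-55K with two separate siRNAs, check depletion by blot at about 72 hours, and see whether the ball disperses.

If you want to study normal puncta, I'd move to a line without adenoviral genes, such as U2OS or RPE-1, and take your siRNA control along. Plain HEK293 also expresses E1B-55K. If you must stay in 293T, use the knockdown, watching for effects on viability, or mask the ball and analyse the remaining cytoplasm, remembering that it may be depleted of AXIN1.

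Expect endogenous puncta to be faint or even unresolvable, and set the exposure for them even if the ball saturates. In the new line, overnight tankyrase inhibition, for example with 1 µM G007-LK, makes a useful positive control because it stabilises AXIN and enlarges the puncta.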